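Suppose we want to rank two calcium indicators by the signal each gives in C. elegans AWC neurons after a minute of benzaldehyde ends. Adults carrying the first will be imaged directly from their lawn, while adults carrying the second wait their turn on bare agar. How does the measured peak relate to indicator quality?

Roughly, peak signal equals indicator gain times calcium rise. The ratio of two peaks therefore ranks the indicators only if the rises match. Yet adults straight from food can lack an evident rise, perhaps owing to nutritional state, while food-deprived adults respond. The second indicator could win just by waiting.

As the effect varies among labs, test each indicator in about ten fed and ten deprived adults in one session. Try several food-free intervals, counting device time, then rank both indicators at one shared interval that gives reliable responses.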